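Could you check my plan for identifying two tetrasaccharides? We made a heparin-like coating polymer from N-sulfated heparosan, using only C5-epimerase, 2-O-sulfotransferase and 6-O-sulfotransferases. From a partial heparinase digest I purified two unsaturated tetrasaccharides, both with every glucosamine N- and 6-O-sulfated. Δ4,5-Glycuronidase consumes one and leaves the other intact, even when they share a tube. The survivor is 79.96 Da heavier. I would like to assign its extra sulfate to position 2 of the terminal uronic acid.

Your assignment is sound. Resistance becomes unreliable with 3-O-sulfated tetrasaccharides, such as those released from the antithrombin-binding regions of heparin. They often survive despite a free terminal 2-OH, probably in part when the neighboring glucosamine lacks a 6-O-sulfate. Those samples call for Δ4,5 2-O-sulfatase.

Your polymer never encountered a 3-O-sulfotransferase, so it cannot yield that class of fragment. Both compounds also have the 6-O-sulfated neighbor that glycuronidase prefers. You can finish in the ordinary way.

1. Overlay the treated and untreated traces, and document that the heavier compound retains its area and mass.

2. Check that the lighter compound gives the expected trisaccharide, and record its terminal 2-position as unsulfated.

3. Assign a terminal 2-O-sulfate to the survivor. The mixed incubation shows that the enzyme was active in its presence, and the mass difference matches one additional sulfate.

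When you write this up, list the enzymes used to make the polymer alongside the digestion results. You do not need an extra assay for this call.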